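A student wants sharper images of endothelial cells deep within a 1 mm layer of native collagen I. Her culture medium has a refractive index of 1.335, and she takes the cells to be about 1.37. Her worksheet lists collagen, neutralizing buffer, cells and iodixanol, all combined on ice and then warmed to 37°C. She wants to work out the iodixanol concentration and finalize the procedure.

The worksheet adds iodixanol before any fibrils exist. Blur arises from index mismatch, and removing it requires (1.37 − 1.335)/0.0016, or about 22% w/v. Solidity arises from fibril assembly, which 3% can suppress for as long as it remains present. The optics therefore demand seven times a dose that can stop gelation.

It follows that she must crosslink covalently or separate the two events. To separate them, she gels without iodixanol, then equilibrates for about an hour through two or three isotonic 22% baths, imaging in the last. This route is inferred, so she should tilt-test a soaked blank.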